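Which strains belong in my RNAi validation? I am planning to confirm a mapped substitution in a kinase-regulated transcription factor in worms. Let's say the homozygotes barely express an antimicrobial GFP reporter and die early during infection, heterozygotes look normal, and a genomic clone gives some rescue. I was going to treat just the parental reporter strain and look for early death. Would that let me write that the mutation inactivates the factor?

Treat the mutant too, because that is the strain that can contradict you. Put L4 animals from both strains on RNAi and on empty vector, and record GFP and survival separately in their offspring.

Your substitution could inactivate the factor, or it could leave a protein that actively suppresses the reporter. Inactivation is the more usual explanation for a recessive allele, but both fit your description. In C. elegans, atf-7 P58S is a recessive, partly rescuable gain of function, and knockdown in wild type also impairs survival. Early death in your parental strain therefore cannot settle the matter.

If GFP returns in the treated mutant, its product is causing the defect, even if survival improves only a little. If GFP stays low, check that the knockdown worked.

Then compare the mutant with two independent nulls, and measure target transcripts in nulls and wild type both before and during infection, since a null can look normal until induction is needed. Write "inactivates" only if verified knockdown gives no reversion and the mutant is no worse than the nulls.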